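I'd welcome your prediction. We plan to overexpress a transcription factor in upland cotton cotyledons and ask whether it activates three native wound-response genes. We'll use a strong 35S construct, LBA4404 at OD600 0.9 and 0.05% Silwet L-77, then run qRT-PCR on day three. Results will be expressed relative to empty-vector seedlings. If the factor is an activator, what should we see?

Possibly very little. Both groups undergo a harsh preparation, and you are relying on a ratio to remove its effects. Handling changes living cells, and division cancels that change only when it is proportionally equal on both sides. Certain yeast mutants die during routine dilution in saline, probably from osmotic shock, and comparison with untreated cells corrects the counts only if both groups lose the same fraction.

Here the inoculation triggers the very class of genes you are measuring. Empty-vector seedlings may already express them strongly, leaving little room for an increase, and you could dismiss a real activator. Alternatively, the factor might need infection to act, and so look more capable than it is alone.

In cotton cotyledons, LBA4404 yields around ten times the reporter activity of GV3101 and four times that of EHA105, for unknown reasons. Save it for experiments short of signal, because it increases wound-responsive transcription, and so does Silwet. Use EHA105 with 0.01% Tween 20 for both groups, and confirm that your factor is expressed. Add uninoculated seedlings, and measure your targets and the wound marker GhWRKY40 in all three groups. Expect roughly twofold marker induction on day three even with EHA105, and report that background beside your ratios.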